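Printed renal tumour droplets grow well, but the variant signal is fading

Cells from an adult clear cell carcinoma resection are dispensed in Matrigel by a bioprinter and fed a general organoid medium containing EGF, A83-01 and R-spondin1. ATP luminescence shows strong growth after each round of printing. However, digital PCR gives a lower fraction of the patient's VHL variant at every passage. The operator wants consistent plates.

Likely cause. Normal kidney cells from the specimen are probably replacing the tumour. They benefit from A83-01 and R-spondin1, which the carcinoma can usually do without. Both populations make ATP, so a bright signal hides the change.

Remedy. Restart from the earliest frozen stock in medium that contains 50 ng/mL EGF and neither A83-01 nor R-spondin1. Withholding EGF is tempting because VHL loss induces autocrine EGFR ligands, but most of these tumours still depend on the supplement.

Confirmation. Print equal numbers of early tumour cells and adjacent kidney cells into separate wells. Give each the general medium and a series with one ingredient missing at a time. Image them after two weeks, noting morphology, and divide organoid counts by the corresponding general-medium count. A useful omission leaves the tumour value close to one and lowers the normal value. Tumour wells alone cannot reveal that difference.

Follow-up. How strongly this restrains normal cells in a mixture is uncertain. Run the final recipe for several passages, repeating the digital PCR and checking for 3p loss.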